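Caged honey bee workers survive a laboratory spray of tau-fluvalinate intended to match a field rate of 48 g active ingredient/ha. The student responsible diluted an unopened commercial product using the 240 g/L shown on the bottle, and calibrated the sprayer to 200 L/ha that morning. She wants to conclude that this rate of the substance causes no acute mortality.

The 240 g/L was read from the bottle and never measured.

**Why does that matter?** Content can stray by a quarter or more either way, unnoticed by calibration. A weak bottle makes the substance look safer.

**What should she measure?** She should assay the product and spray solution by chromatography, and weigh the deposit. Evidence is too thin for a standard correction.

**Which rate should she report?** She should multiply measured concentration by measured deposit. If these were 0.18 g/L and 200 L/ha, she tested only 36 g/ha.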